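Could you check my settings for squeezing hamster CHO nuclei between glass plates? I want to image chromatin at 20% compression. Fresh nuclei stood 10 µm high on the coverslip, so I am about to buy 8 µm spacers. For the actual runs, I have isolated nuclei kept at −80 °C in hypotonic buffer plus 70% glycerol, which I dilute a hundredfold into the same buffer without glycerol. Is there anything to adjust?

Choose the spacers from the height of your thawed nuclei, and hold the order until you have it. That storage can leave them about a third shorter even after the glycerol is diluted away. Your 10 µm becomes roughly 10 × 0.67 = 6.7 µm, so a plate at 8 µm might never touch most of them. A 20% squeeze would need a gap near 5.4 µm.

That figure is only a starting guess, borrowed from limited experience with human nuclei. To settle it, freeze part of a new CHO preparation and keep part fresh. Let each adhere to your coverslips in imaging buffer, then collect calibrated stacks of 20 or more nuclei apiece. Record widths too, expecting a drop of around a quarter. Image the thawed sample again after a typical session to see whether it swells back.

Set the gap to 0.8 times the typical thawed height. Because individuals vary, calculate each one's compression as (height − gap)/height, and compare chromatin responses only among samples stored alike.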